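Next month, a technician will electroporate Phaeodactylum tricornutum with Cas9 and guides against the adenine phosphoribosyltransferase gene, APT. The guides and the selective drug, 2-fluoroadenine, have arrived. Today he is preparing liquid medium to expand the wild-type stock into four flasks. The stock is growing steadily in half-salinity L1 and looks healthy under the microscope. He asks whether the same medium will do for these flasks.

**Question 1. At what stage does an APT editing project benefit from a purine supplement?**

It benefits when freshly edited cells are plated on 10 µM 2-fluoroadenine. Those plates should also contain 5 µg/ml adenine, because considerably more knockouts then form colonies and unedited cells are still suppressed. This holds even though the knockouts have lost the enzyme that salvages adenine.

**Question 2. Do today's flasks meet those conditions?**

They do not. They will hold wild-type cells growing without the drug, so there are no new knockouts to recover. Adenine at 5 µg/ml is toxic to the wild type and would only set back the culture he needs for electroporation.

**Question 3. How should he proceed?**

He should make ordinary half-salinity L1, inoculate the four flasks, and keep his usual light and temperature. He can follow growth by cell counts and subculture as needed to have actively growing cells on the day. The adenine can stay on the shelf until he pours the selection agar.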